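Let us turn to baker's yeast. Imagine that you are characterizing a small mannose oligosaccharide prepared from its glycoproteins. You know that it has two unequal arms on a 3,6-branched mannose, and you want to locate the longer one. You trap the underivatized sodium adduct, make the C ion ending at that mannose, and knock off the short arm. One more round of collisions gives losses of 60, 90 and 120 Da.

Now, suppose ninety is tallest. You will want to call it 1→3, but ask how you made that ion. Taking the 3-arm off last moves a pure 1→6 signature from its familiar 5:3.5:1 to around 4:6:1. Ninety can win without any second isomer present. For 1→3, demand that it beat each neighbor at least fivefold.

Then swap your cuts, taking the short arm off first. If the long arm sits at position six, sixty should regain the lead. These numbers rest on limited evidence, so try a known branched sugar on your own instrument.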